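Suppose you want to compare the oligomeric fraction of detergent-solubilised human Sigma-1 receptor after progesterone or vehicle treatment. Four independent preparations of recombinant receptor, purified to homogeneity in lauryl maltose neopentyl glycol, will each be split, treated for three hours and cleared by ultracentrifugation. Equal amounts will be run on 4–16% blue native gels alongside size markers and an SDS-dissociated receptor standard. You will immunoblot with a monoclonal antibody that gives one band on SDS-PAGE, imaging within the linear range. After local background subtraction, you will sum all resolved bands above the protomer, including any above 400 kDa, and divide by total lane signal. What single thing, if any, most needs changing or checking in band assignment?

The calculation requires that bands above the protomer represent receptor self-association, and that they mean the same thing after progesterone as after vehicle.

Consider first the bands above 400 kDa, which are large for a protomer of about 25 kDa. In a membrane extract, these could be complexes with other proteins, and progesterone could change partner binding without changing oligomerisation. Here the receptor is purified to homogeneity, so there are no partners in meaningful amounts. Purity and the single band on SDS-PAGE also dispose of antibody cross-reactivity. Aggregation over three hours is possible, but ultracentrifugation removes gross aggregates, and unresolved smears do not enter the numerator. Since Sigma-1 receptor forms higher-order assemblies, excluding large resolved bands would discard legitimate signal. Even if progesterone changes how much protein pellets, the ratio still describes the soluble receptor, which is the stated target.

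Next comes the lower boundary. Bound detergent and Coomassie dye alter migration, so soluble markers cannot give exact subunit counts. The calculation, however, needs only the position of the protomer, for which the dissociated standard provides a reference. That standard may run somewhat ahead of a protomer retaining lauryl maltose neopentyl glycol, but counting the latter as oligomer would leave no protomer band in either arm, a conspicuous outcome unlikely to pass as a treatment effect.

Finally, progesterone might alter the migration or detection of an otherwise unchanged species. At about 0.3 kDa, it adds far too little mass to move a protomer into an oligomer position, and splitting each preparation matches the detergent between arms. Large species may transfer or bind antibody with different efficiency, which affects the absolute fraction, but the same weighting applies to both treatments.

None of these risks is likely to create a false difference through band assignment. The analysis can proceed as planned, including the resolved bands above 400 kDa.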